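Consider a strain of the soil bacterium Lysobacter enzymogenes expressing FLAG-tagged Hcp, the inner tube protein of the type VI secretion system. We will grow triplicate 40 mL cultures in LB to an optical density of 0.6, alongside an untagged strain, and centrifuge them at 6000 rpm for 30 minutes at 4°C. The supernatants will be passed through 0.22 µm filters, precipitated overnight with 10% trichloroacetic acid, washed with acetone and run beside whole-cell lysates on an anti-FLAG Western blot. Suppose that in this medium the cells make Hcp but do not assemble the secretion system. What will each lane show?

Hcp has no signal peptide and normally leaves the cell as part of the tube that the type VI system fires. Without assembly it should stay in the cytoplasm, so the question is whether anything in your procedure would put it in the medium anyway.

The main candidate is lysis, since precipitation concentrates whatever leaks out. If you loaded supernatant from 10 mL of culture beside cells from 0.1 mL, lysis of 1% would give equal bands. However, cells at an optical density of 0.6 should be growing healthily with little lysis, a cold spin at that speed is gentle, and the filter removes remaining cells before the acid can break them open. At comparable culture equivalents, leakage should be faint or undetectable. Probing for a cytoplasmic protein such as RNA polymerase would identify it if you load much more heavily.

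Lysobacter also secretes proteases that could remove the FLAG tag. To erase the lysate signal, they would have to destroy nearly all the tagged protein after the medium has been removed, which is unlikely if you heat the pellets promptly in SDS buffer. In the supernatant they could hide a little leaked Hcp, but that would leave the expected result unchanged. It would matter more if you later used a blank lane alone as proof that secretion was absent.

All three tagged whole-cell lysates should therefore show a clear band at the size of Hcp plus the tag, roughly 18 to 22 kDa for a typical Hcp. Their supernatant lanes should be blank, or show at most a trace on long exposure. The untagged strain should show no specific band in either fraction, because its native Hcp is invisible to anti-FLAG, and any background bands should be shared with the tagged strain. This is the pattern of Hcp being made but not secreted.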